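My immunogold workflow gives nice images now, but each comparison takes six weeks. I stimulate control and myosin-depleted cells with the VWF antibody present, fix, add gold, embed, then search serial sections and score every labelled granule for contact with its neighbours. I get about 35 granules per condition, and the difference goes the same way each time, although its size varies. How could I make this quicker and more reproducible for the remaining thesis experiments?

First check that the difference survives without live antibody. Antibody and actin disruption together can greatly increase fusion into already opened granules, even when each alone does little, probably because trapped VWF stalls membrane retrieval. Myosin depletion may do the same, so having antibody in both groups doesn't cancel it. Stimulate both with and without antibody, label external VWF after fixation without permeabilising, and take myosin's effect from the antibody-free pair. Tannic acid at fixation can also mark opened granules.

Make that your decisive EM comparison, then move routine scoring to confocal or super-resolution imaging of surface and total VWF. Validate the readout against the new EM, since fluorescence cannot prove membrane continuity.

For EM, embed all conditions and repeats together as flat monolayers, section parallel to the substrate and score systematically sampled montages blind, reserving serial sections for ambiguous contacts. With 35 granules, a proportion can carry a 95% margin of about 16 percentage points, so variable effect sizes are expected. Aim for 100 per condition in each of three independent experiments.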